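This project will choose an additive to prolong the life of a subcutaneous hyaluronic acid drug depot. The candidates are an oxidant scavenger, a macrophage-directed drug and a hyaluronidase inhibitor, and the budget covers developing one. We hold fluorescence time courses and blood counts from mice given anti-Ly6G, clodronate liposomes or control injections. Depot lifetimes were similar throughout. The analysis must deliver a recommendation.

No candidate will be rejected on the existing curves. A few residual neutrophils may sustain oxidation, and clodronate can spare implant macrophages, so these data could steer us away from the right additive.

The primary comparison will be between gp91phox-deficient mice, which lack the phagocyte oxidative burst, and controls matched for sex and background. We will normalize to early fluorescence and report plateau length and time to half signal. Depots that never reach half will be treated as censored.

Residual fractions will be calculated for both lineages as depleted over control explant counts, early and near the control half-life, including intracellular Ly6G staining.

Irradiated, stem-cell-transplanted mice will provide explants during the plateau and at degradation onset. Oxidized alginate, our hydrolysis control, should degrade equally in irradiated and healthy animals.

If oxidase loss preserves depots and breakdown resumes as neutrophils return, we will advance the scavenger for direct testing, without claiming that macrophages are uninvolved. If oxidase loss changes nothing, we will test enzymatic degradation before choosing.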